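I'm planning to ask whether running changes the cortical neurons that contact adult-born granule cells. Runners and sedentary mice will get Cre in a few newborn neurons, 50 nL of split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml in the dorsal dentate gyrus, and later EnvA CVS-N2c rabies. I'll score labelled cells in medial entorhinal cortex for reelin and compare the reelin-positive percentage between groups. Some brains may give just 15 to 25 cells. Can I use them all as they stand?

Yes, and what settles it is where you are scoring. If those 15 to 25 cells were beside the dentate injection, they could be largely or wholly background. This virus combination labels as many as 20 or so cells there in animals that have no Cre, and tag staining doesn't distinguish them from inputs. You would then need matched no-Cre mice, and could keep only findings that held after removing the highest control count.

Your cells are in medial entorhinal cortex. That region remains free of this labelling, even when the helper injection is bigger and more concentrated. A low count there makes a percentage less precise, but gives you no reason to deduct cells.

Perfuse runners and sedentary mice at the same interval after rabies, since labelling builds over time. Confirm starters in each dentate gyrus. Include the helper tag in your entorhinal stain, as AAV taken up by axons could, with some serotypes, produce distant starters.

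Then calculate each mouse's reelin-positive percentage from all its tag-negative, rabies-positive entorhinal cells, and compare the groups directly.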